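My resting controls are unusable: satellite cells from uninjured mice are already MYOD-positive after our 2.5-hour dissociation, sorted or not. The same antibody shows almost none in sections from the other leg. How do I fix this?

Your dissociation is almost certainly activating them. Digestion switches on the stress kinases p38 and JNK, which promote Myod1 expression. Quiescent satellite cells also already hold Myod1 transcripts and can make the protein within hours of losing their niche. The negative sections and positive unsorted cells both point to the digest, so I'd fix the muscle before dissociating it.

In outline, mince the muscle immediately in ice-cold 0.5% paraformaldehyde, fix for about an hour, wash thoroughly, then digest with collagenase and dispase. Expect to need more enzyme and to recover fewer cells, and check that your sorting antibodies still work. Process the experimental samples identically, or you'll be comparing preparation methods.

For a quick pilot, fix one leg first and digest the other normally, fixing aliquots at 30, 60, 90 and 150 minutes. Stain everything together for PAX7 and MYOD, with a no-primary control. A signal that climbs with time confirms activation and shows how short a live preparation must be. If even the prefixed cells are positive, titrate the antibody on isolated cells and check secondary background, particularly with a mouse primary. Include an injured muscle fixed the same way to show that you can still detect MYOD.

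If you need live cells, mince finely, handle fewer mice at once, aim for about 40 minutes of digestion and keep every other step cold. Move released cells to ice halfway and give the fragments fresh enzyme. Inhibit both p38 and JNK with 10 µM SB202190 plus 2.5 µM SP600125 from dissection through sorting (one-tenth strength in harvest and wash buffers). This limits activation but can affect later assays, so include a DMSO-only control. I wouldn't rely on actinomycin D, since existing transcripts can still be translated. Call these cells freshly isolated, because even MYOD-negative ones will have induced Fos and lost some PAX7 despite the inhibitors.

If you only need a resting baseline for MYOD staining, use PAX7 and MYOD counts on your sections, with sections from the experimental group for comparison.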